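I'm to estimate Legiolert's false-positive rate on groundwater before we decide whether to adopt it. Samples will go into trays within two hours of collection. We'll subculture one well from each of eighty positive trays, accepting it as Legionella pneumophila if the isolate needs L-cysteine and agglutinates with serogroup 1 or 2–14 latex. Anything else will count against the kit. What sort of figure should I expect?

Most people would ask about samples deteriorating in transit, but two hours is well within normal holding times.

I'm less comfortable that our referee is a fixed checklist with no appeal. A checklist drawn from ordinary examples makes its mistakes in one place, among the real cases that aren't ordinary. Genome analysts meet this when counting the neighbouring DNA that mobile elements carry to new sites. By insisting on a minimum length and a unique match, they miss real segments that are tiny or present in several copies.

My two requirements are cysteine dependence and agglutination, and every true isolate lacking them would be booked as the kit's error. So I expect a false-positive rate that is, if anything, too high, and we might turn down a sound method. I can't predict the size of the excess, because the evidence comes from one region and possibly one strain.

What is known is that some environmental L. pneumophila produce slow, sparse growth without cysteine, even on a second plate, and that those same isolates are latex-negative. This is unexplained, but it means two failures don't prove a false positive.

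I'll add a "presumptive" column for typical colonies with that profile, and settle each by mip qPCR or duplicate MALDI-MS, requiring one score above 2.00 and treating "no identification" as inconclusive. A tray will count against the kit only after its other positive wells fail species-level testing too.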